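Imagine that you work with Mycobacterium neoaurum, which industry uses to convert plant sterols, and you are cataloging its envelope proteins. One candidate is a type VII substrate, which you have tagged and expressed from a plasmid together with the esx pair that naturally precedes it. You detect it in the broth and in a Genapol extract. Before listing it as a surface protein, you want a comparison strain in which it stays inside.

Delete both esx genes from that plasmid, keeping the promoter, the substrate's ribosome-binding site and the tagged gene intact. Mutating the secretion motif is tempting, but it can clear the broth without weakening the Genapol band, making real signal look like background. Removing the pair can eliminate both signals. The evidence is limited, so blot cells, broth, extract and extracted pellet from both strains, with lysis and surface markers. Trust your control only when the protein is clearly present in cells and missing from both broth and extract.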